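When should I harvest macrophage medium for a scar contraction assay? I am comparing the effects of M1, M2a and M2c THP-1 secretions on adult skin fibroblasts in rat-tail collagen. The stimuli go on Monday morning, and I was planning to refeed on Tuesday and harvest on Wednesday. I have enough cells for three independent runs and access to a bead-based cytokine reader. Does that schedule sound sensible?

Keep Tuesday's medium as well. It contains the first wave of M1 cytokines, notably TNF-α, IL-1β and IL-18. Wednesday's may contain so little of them that all your subsets give the same contraction. However, Tuesday's also carries your stimuli, and LPS/IFN-γ acts on gels directly, so use that harvest as a recipe and a reference.

Spin both harvests and freeze them at −80°C. From all three runs, measure those cytokines alongside IL-8, MCP-1, TGF-β, IL-12 and the cytokines you added. This timing has not been widely tested, and Wednesday's medium may suffice if the subset differences survive.

Otherwise, copy each subset's average Tuesday profile with recombinant proteins in fresh medium, minus the stimuli. Test each copy with and without stimuli that have spent 24 hours in the incubator without cells. Include Tuesday's medium, stimuli alone and plain medium, all at equal serum, preferably 2.5%.

Once copy plus stimuli matches Tuesday's medium, comparing the stimulus-free copies answers your question for the proteins included. A mismatch means the ingredients or doses need revisiting.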